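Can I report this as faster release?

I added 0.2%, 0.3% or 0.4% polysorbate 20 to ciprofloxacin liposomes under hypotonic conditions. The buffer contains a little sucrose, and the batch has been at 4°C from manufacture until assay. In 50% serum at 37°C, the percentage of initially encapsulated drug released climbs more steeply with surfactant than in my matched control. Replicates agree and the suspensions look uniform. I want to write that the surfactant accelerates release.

Yes, you can. That conclusion becomes doubtful when ciprofloxacin liposomes have been frozen and thawed. The drug then crystallizes inside them and leaves at around half its former rate, while surfactant mostly increases how much is free at the outset. Some surfactants, including polysorbate 80, also cause lipid clumping during freeze-thaw even with sucrose present.

Your batch stayed at 4°C, so it never went through the step that causes those changes. Faster release is the expected effect of 0.2–0.4% polysorbate 20 added to a liquid preparation under hypotonic conditions. You have also expressed release relative to the drug initially encapsulated, so the steeper curves mean what you think they mean.

Go ahead with the ordinary analysis. Plot each concentration against time alongside the matched control, show the spread among replicates, and compare early slopes or release at a fixed time. State the storage temperature, mixing conditions and starting encapsulation in your methods. You can then say that polysorbate 20 accelerated release from this formulation in serum in vitro.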